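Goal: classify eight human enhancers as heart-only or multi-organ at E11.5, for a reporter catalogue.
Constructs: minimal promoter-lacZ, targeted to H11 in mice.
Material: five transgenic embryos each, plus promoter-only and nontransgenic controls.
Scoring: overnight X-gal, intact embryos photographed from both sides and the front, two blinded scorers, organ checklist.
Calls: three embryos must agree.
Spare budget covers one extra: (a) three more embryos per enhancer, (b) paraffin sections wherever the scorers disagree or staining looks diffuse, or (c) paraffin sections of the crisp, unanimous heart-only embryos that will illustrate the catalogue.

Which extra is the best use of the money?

A photograph of an intact embryo records blue product that can be seen from outside. A heart-only entry in the catalogue says something more, that the enhancer drives expression in the heart and in no other organ. To get from one to the other, the stain must reflect the enhancer, the pattern must be reproducible and fairly scored, and staining in any other organ must have been visible to the scorers.

The design covers most of this. Targeting to H11 removes variation between insertion sites, while the two controls expose promoter background and endogenous galactosidase activity. Agreement among three embryos guards against stray patterns, and blinding guards against expectation. Nothing, however, shows that an organ scored as blank is blank inside. A fixed E11.5 embryo is only partly translucent, and the foregut, lung buds and upper liver lie against the heart. A small or weak domain there could be hidden by overlying tissue or merge with an intensely blue heart in all three views. Both scorers would then miss it in every embryo, giving a crisp, unanimous and wrong call.

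Three more embryos would share that blind spot, and replication is already reasonable for a targeted locus. Sectioning disputed or diffuse cases would sharpen some anatomy, but those entries are already recognised as uncertain and can be labelled accordingly. The confident heart-only calls rest on an absence that has not been examined internally, and one reproducible hidden domain would change their category. They are also the entries that readers will choose when they need a cardiac-specific driver. Hidden expression is only a risk, but sections can reveal it in material already collected, since the X-gal product survives paraffin processing.

Spend the money on (c), cutting serially through the embryos once their catalogue photographs are taken. Where stain is confined to the heart, keep the call. Where another organ stains in three embryos, reclassify the enhancer as multi-organ, and where the extra domain is seen in fewer, mark the entry as provisional.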